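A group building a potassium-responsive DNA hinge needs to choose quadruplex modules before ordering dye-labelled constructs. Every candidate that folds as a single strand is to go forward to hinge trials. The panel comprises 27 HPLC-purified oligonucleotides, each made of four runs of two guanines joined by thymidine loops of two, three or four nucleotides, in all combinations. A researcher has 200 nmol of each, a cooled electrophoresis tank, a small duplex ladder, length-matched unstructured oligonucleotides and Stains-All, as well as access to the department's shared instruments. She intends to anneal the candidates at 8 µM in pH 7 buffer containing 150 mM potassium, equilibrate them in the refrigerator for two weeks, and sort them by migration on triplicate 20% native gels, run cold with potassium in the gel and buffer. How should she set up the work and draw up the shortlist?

Material and detection are unlikely to limit this screen. Ten microlitres at 8 µM contains roughly 0.4 µg of DNA, which Stains-All should reveal. Purification makes truncated strands a minor concern, and two weeks of equilibration followed by a cold, potassium-containing gel gives folded structures a good chance of forming and surviving.

The main risk lies in reading strand number from migration. These oligonucleotides are only 14 to 20 bases long, and their mobility depends on shape and effective charge as well as mass. A compact monomer will probably outrun its unstructured control, but a compact dimer could run close to that control, and a folded monomer with little shift could do the same. Two-quartet structures are also often marginally stable, so some may unfold during the run or associate into multimers. Neither a duplex ladder nor unstructured strands calibrate those shapes, and triplicate gels would simply reproduce the ambiguity. Because every single-stranded folder is meant to advance, choosing only the fast bands could discard valid modules, though how many is uncertain.

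Concentration dependence offers a more direct distinction. An intramolecular fold should melt at the same temperature when diluted, whereas a multimer generally becomes less stable. Quadruplex melting can be followed as a fall in absorbance at 295 nm, and two concentrations would use only about 35 nmol of each candidate with suitable cuvettes.

She should keep the gels but base the shortlist on melting all 27 candidates in a shared spectrophotometer, at 8 and 80 µM in the same potassium buffer. Both sets should receive the two-week equilibration, with the first slow heating recorded from the cold so that slowly formed multimers are represented. Every candidate with a quadruplex transition that stays within a degree or two across concentrations goes forward, even without a fast band. Those showing that transition alongside a concentration-dependent one or slower bands also advance, flagged as possible mixtures.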